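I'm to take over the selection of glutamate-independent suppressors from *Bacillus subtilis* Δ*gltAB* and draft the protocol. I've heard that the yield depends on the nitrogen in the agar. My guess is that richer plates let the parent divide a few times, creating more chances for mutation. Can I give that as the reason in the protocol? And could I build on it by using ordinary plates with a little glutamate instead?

No, I can't state it, and I shouldn't base the protocol on it. The effect itself is solid. About 10⁷ cells on glucose minimal agar with 25 mM ammonium sulphate give no suppressors in eight days, whereas more ammonium gives colonies, most of all when urea is present too. But I'd see the same pattern if the nitrogen helped newly arisen mutants grow into colonies. The aspartase bypass is inefficient, and that doesn't decide between the two accounts.

My glutamate idea is useful as a test. I can put the parent on standard agar with a growth-limiting trace of glutamate, then restreak any colonies on standard agar without it. True suppressors recovered that way would point to mutation supply as the limit, and standard ammonium could then serve.

For now I'll write, "Additional ammonium and urea increase suppressor recovery." The protocol will specify 134 mM ammonium sulphate, 74 mM urea, about 10⁷ washed cells and eight days at 37°C, and I'll pick both early and late colonies.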